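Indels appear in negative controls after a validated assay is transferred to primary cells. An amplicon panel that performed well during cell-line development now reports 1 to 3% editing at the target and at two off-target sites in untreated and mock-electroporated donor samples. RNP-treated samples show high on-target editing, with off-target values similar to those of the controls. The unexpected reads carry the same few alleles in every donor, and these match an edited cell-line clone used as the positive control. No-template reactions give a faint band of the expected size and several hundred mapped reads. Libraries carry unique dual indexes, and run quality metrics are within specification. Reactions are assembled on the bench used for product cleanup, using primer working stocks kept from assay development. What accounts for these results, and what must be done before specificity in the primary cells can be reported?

This is almost certainly carryover from the positive-control clone, most likely its amplicons, introduced at the cleanup bench or through old primer stocks. Identical clone alleles across donors and a band without template are decisive. Index hopping cannot produce that band, and sequencing error would not reproduce those alleles.

Before reporting specificity:

1. Invalidate the run. Do not subtract the background, which varies between reactions and could conceal real editing.
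2. Separate reaction setup from all post-PCR work, with dedicated pipettes, coats and filter tips. Clean with fresh 10% bleach, then water.
3. Replace primers, water and opened reagents. No-template reactions comparing old and new stocks in the clean area will quickly show whether the stocks are contaminated.
4. Test untreated donor DNA with clean reagents. If clone alleles persist while blanks are clean, re-extract from banked cells with an extraction blank. If carryover continues, place primers outside the old amplicons. Adding dUTP and UNG with a compatible polymerase protects only against future products.
5. Rebuild all libraries from genomic DNA, handling the positive control last. Require no band and negligible reads in blanks, and background error only in untreated samples.
6. Re-establish detection limits in donor DNA using roughly 0.1 to 1% spike-ins, ideally with distinguishable alleles.

High on-target editing is probably real but needs remeasuring. Off-target editing remains undetermined until the clean repeat.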